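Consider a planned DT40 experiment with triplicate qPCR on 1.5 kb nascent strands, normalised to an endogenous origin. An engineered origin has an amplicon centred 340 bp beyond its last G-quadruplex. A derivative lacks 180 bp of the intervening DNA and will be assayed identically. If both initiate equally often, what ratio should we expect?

The target keeps its sequence but changes its position relative to the source of the signal. A displaced viewpoint reports different territory, which is easily misread as altered activity. Similarly, as a young pig grows, labelled brain cells can end up beneath the rim of a skull opening and seem to have lost their label.

Here the amplicon moves to 160 bp, higher on the nascent strand peak. Expect a ratio above one, perhaps near two, falsely suggesting a stronger derivative.

The size is only a rough guide, but less than 200 bp can matter this much even with long strands. Move the derivative's amplicon 180 bp downstream, calibrate both primer pairs on the appropriate genomic DNA, and take the ratio with both at 340 bp.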